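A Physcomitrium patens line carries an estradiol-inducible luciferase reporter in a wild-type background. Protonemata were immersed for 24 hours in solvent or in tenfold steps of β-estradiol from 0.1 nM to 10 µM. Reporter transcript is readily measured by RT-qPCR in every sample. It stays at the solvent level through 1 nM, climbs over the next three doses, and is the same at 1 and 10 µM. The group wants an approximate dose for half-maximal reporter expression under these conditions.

Start from how the signal arises. Estradiol activates XVE, which binds LexA operators and drives transcription until the response saturates. Transcript abundance at dose c is therefore E(c) = B + (M − B)f(c), where B is the baseline, M is the plateau and f runs from zero to one.

In a knockout rescue, development adds thresholds on top of this curve. Several can lie below 1 nM, only twofold apart, where transcripts are barely detectable. Finding those requires closely spaced low doses scored by phenotype.

Here the transcript itself is the quantity of interest, and its whole measured rise lies between 1 nM and 1 µM. The tenfold series has captured that rise, so ordinary interpolation will do.

Take B from the solvent samples and M from the top two doses. Rearranging gives f = (E − B)/(M − B). Choose the neighbouring doses c₁ and c₂ whose fractions f₁ and f₂ bracket 0.5. Treating f as locally linear in log dose gives:

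log c₅₀ = log c₁ + [(0.5 − f₁)/(f₂ − f₁)] × log(c₂/c₁).

Report c₅₀ as an estimate for this line and exposure time.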